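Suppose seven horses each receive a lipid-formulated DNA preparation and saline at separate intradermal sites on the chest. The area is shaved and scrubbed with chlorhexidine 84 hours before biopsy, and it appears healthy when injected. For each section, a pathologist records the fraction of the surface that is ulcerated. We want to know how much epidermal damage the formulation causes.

Each section records everything that happened to that skin. Let p be the fraction ulcerated after preparation and saline injection. It is tempting to set p to zero, but shaving and scrubbing can leave microscopic ulcers and inflammation for days despite a healthy appearance.

In a simple model, the formulation ulcerates a fraction f of the remaining surface. The treated fraction is then T = p + f(1 − p), so T − p = f(1 − p).

Reading T alone therefore blames the formulation for preparation injury. Subtracting the control helps, but the difference shrinks as p grows, and patchy background ulcers add noise that can swamp it. Equal ulceration thus cannot establish safety.

It follows that we must measure the background and keep it small. Prepare sites identically, read them blind, and compare within horses, attributing only excess ulceration to treatment. Add prepared, uninjected skin and untouched skin to isolate the contribution of preparation. To reduce it, consider gentle clipping, with shaving delayed until immediately before biopsy. Neither that remedy nor the usual size of p is established, so check both in pilot biopsies.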